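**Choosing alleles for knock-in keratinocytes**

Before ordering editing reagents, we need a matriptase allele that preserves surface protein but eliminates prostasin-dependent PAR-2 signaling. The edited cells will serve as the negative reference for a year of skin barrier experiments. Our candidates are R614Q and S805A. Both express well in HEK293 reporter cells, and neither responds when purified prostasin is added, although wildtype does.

1. Hold the order. Soluble prostasin makes R614Q appear inactive, yet it signals roughly like wildtype alongside anchored prostasin.
2. Retest by cotransfecting 100 ng each of active full-length prostasin, matriptase, HAI-1 and PAR-2 plasmids with the reporters, so prostasin is membrane-bound.
3. Divide firefly/Renilla by the matching no-matriptase ratio to account for background. Require wildtype and R614Q to respond, because wildtype alone cannot validate the stimulus.
4. Choose S805A if it stays silent, since R614Q could leave your reference signaling. Verify the edited keratinocytes, as overexpression results may not transfer.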